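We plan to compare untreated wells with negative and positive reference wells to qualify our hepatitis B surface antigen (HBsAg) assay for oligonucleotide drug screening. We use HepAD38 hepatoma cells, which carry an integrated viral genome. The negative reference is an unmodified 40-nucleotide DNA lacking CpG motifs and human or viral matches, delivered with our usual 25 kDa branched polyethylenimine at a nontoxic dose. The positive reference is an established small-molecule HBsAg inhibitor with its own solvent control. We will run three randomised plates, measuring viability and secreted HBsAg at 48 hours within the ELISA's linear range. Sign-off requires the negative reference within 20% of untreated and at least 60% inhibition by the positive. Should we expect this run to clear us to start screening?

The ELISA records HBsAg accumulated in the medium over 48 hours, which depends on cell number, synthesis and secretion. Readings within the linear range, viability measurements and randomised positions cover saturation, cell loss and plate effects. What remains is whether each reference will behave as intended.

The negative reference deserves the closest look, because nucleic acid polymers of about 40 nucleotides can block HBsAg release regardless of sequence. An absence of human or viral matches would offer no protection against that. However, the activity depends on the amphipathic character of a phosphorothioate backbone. This DNA lacks that backbone, but it arrives bound to a polycation that protects it and changes where it goes. The relevant question is therefore whether the assembled complex affects HBsAg output.

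General principles do not predict this; it emerged when the combination was tested experimentally. With 25 kDa branched polyethylenimine, non-targeting DNA of this length tends to halve secreted HBsAg while the cells remain healthy. Choosing another sequence does not help, and lowering the dose may not either. Interference with particle assembly or release is only a suspected cause, and support comes mainly from one producer line, so the size needs local confirmation.

The run is unlikely to clear the assay, because the negative reference should fall well below 80% of untreated. Qualify it with a different transfection reagent instead. Choose that reagent in a short pilot comparing non-targeting complexes with untreated wells, and verify that it delivers a fluorescent oligonucleotide, before committing the three plates.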